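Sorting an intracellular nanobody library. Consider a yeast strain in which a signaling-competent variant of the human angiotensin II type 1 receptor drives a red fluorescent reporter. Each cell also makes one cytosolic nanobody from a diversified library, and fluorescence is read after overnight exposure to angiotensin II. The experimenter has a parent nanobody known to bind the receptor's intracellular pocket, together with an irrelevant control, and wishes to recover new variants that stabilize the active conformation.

Collecting dim cells seems logical, since these binders compete with G protein, but it can discard the best variants. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Human receptors often reach the yeast surface poorly, and a stabilizer apparently chaperones them. With this receptor, expect maximal output to rise twofold to over tenfold, with basal output unchanged. Other receptor-nanobody pairs inhibit, so direction must be measured.

Titrate agonist with parent and control in the library format, and calculate background-subtracted ratios at zero and maximal agonist. If the parent enhances, gate bright cells where it is most enriched over the control, loosening the cutoff to retain twofold enhancers. Counter-sort without agonist for control baseline. If it inhibits, gate dim cells.

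Retransform enhancers and require reproducible gains of about twofold with unchanged baseline. Confirm them with an unrelated receptor and an agonist-affinity shift. The chaperone explanation is correlational and the sorting scheme is untested on libraries, so check that surface receptor tracks signaling.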